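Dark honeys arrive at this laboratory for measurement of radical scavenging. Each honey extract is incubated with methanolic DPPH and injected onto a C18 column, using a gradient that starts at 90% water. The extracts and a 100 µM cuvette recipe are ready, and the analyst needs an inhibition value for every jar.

Copying the cuvette recipe usually fails because the watery gradient itself reduces DPPH, sometimes erasing even a 1 mM peak.

1. Run DPPH alone from 0.5 to 3 mM under the honey method, to expose this loss.
2. Plot radical area (517 nm) over reduced-form area (330 nm) against concentration. Flattening, without detector saturation, shows where the loss stops dominating.
3. Assay the honeys on that plateau, so that ample radical survives. Try 2.5 mM, but let your plot decide, because that figure comes from only one system.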